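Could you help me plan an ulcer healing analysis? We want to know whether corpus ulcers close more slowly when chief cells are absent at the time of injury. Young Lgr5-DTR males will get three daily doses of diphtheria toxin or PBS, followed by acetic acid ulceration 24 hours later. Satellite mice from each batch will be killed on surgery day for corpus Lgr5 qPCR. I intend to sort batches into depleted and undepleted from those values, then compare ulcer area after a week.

Change how you classify the batches first, since the healing comparison rests on it. Lgr5 mRNA can read normal on surgery day despite chief cell loss, as the cells that remain express it. You could end up calling depleted batches undepleted.

1. From the satellites, fix matched greater curvature strips and keep some unfixed corpus for RNA.
2. Immunostain for gastric intrinsic factor (GIF), score upright glands blind, and verify cell loss on H&E.
3. Express depletion per mouse as 1 − (GIF+ cells per gland ÷ PBS mean).
4. Findings on the transcript are mixed across labs, so set qPCR beside histology in at least three satellites per arm. Retain it as support only if it falls with the counts.

Don't use the one-week ulcer sections to judge the initial ablation, because GIF starts reappearing by day three. Qualify each batch from its surgery-day staining, then compare ulcer area between toxin and PBS mice, with the mouse as the unit and batch as a blocking factor.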